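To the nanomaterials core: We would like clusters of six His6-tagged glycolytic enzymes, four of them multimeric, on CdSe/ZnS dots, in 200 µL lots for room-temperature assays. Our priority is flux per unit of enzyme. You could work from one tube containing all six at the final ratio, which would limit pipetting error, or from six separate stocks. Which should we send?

Thanks for asking before shipping. The choice determines whether the components must all reach the scaffold at once. That matters little for weak associations, which keep exchanging partners. Rapid, strong ones tend to trap the first arrangement that forms, making the order of arrival part of the recipe.

Your tags bind ZnS in this second way, and the multimers lock dots together, probably settling each enzyme's neighbors as they do so. With a single tube we would have no control over that, and you might get very reproducible clusters that are slower than they need be.

Please send separate stocks, numbered by position in the pathway. Loading in that order can yield higher flux than a premix, and loading in reverse can yield lower, so the numbering matters.

We will make one lot by adding your enzymes to buffered dots one at a time, mixing gently and pausing for 10 minutes after each. For another, we will add a sixth of the dots, enzyme one, another sixth, enzyme two, and so on, with the same pauses. On dots, this can increase flux again. Because not every laboratory sees these benefits, we will include premixed and particle-free controls with identical enzyme concentrations and final incubation. Assay all four in triplicate with the shaker off, and reorder the best performer.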